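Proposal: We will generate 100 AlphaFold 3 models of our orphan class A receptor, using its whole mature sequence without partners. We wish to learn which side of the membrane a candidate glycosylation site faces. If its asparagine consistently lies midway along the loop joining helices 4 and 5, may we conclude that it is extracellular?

Review: I considered whether this input could provide something that the authors believe they have omitted, since a system so supplied behaves as if treated. Certain rhinoceros stem cells differentiate without a second dose of growth factor, possibly because the first suffices. Here, the receptor's tail could settle into its effector cavity in place of G protein, probably exaggerating the opening.

That would matter if cavity width were being interpreted. However, spreading the cytoplasmic helix ends cannot carry a loop across the membrane, and this loop is extracellular in both active and inactive receptors. Run the whole sequence as proposed. The stated result would support an extracellular location, and justify testing the site for attached sugar.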